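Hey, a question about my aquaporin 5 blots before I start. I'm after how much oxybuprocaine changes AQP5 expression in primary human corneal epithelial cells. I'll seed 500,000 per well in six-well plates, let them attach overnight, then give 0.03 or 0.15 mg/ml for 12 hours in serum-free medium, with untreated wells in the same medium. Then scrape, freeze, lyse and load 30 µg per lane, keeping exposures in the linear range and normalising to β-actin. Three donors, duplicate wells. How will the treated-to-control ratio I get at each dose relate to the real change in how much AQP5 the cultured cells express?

Your ratio should track the real change in AQP5 protein at each dose, in direction and roughly in size, within ordinary blot noise. A ratio of 0.6 would mean about 40% less AQP5 in the treated cells you harvest.

The controls share the donor, medium and 12 hours without serum, so those effects divide out, and staying in the linear range keeps band intensity proportional to protein.

I did wonder whether the anaesthetic might kill enough cells to fake a drop. Your doses are roughly 0.09 and 0.4 mM, about 130 and 27 times weaker than 0.4% eye drops, though the exposure is much longer, so some stress or cell loss at the higher dose is plausible. But fewer cells won't in itself lower the ratio. Detached cells leave with the medium, you load 30 µg regardless of yield, and actin corrects for uneven loading. To distort it much, the harvest would have to consist largely of dying cells with degraded protein, and such cells mostly lift off. If stress contributes to lowering AQP5 in the attached cells, that is still a real change caused by the drug. It bears on the mechanism, whereas you're asking how much.

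Go ahead as planned. Average the duplicate wells, divide each dose's AQP5/actin value by that donor's control, and report the geometric mean and spread across donors, with n = 3.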